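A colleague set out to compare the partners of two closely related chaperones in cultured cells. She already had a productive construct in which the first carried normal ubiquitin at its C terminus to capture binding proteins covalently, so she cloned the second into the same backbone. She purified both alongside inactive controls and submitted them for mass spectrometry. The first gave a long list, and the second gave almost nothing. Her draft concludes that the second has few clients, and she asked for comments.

Reusing a proven backbone is the usual approach, but it assumes that similar baits tolerate fused wild-type ubiquitin equally well. They need not. HSC70 can lose essentially all its signal in a design that works for HSP70. The probable cause is that lysine 48 of the fused ubiquitin starts chains that deliver the bait and its captives to the proteasome. Her short list therefore cannot yet support a claim about clientele, and linker geometry and endogenous competition should wait until that residue is dealt with.

I recommended the following work.

1. Above all, she should rebuild both fusions with K48R ubiquitin. Repairing only the failed one would let a ubiquitin difference look like specificity.
2. She should pair each with a ΔGG version, which lacks the final two glycines and cannot conjugate, and add a ubiquitin-only construct.
3. A blot should show a conjugate ladder for each active bait and none for ΔGG.
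4. She should prepare roughly twelve active and twelve ΔGG samples per bait under denaturing conditions, since halving replication may forfeit most hits.
5. She should normalize to recovered bait, fill missing values from the lowest 5% of intensities and calculate enrichment as the active mean divided by the ΔGG mean. Shuffling labels 1,000 times supplies p-values, with the false discovery rate controlled at 5%.
6. She should discard ubiquitin-only hits, confirm that known co-chaperones appear and prioritize proteins that recur in independent experiments.
7. A substrate-binding mutant will then identify likely clients, which should drop out while major co-chaperones stay.

I added that this advice rests on a single cell line and that degradation has not been measured directly. Blotting both ubiquitin variants with and without a short proteasome block would be a sensible, though unvalidated, check.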